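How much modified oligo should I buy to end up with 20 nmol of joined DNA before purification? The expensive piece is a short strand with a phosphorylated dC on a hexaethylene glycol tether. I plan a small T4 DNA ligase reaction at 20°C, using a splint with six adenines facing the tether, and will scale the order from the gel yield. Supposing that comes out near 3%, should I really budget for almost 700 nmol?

Best answer: The gel yield at a tethered junction depends strongly on the unpaired splint bases facing the tether. With your linker and dC, six adenines deliver roughly a tenth to a fortieth as much product as six thymidines. Scaling from that pilot would mean buying a great deal of costly oligo to compensate for a cheap splint.

Replace the adenines with two thymidines. Run the pilot for six hours with 3.3 µM phosphorylated strand, 1.25 equivalents each of acceptor and splint, and 4 µM ligase. Hold ATP to 33 µM or less, as a standard 1 mM buffer would also depress the yield and inflate your order. Add a mismatched-splint control to check specificity.

Calculate yield as product divided by the sum of product, substrate and adenylate, the band about one nucleotide above substrate. You can expect about 90%, making the requirement 20 ÷ 0.9, or about 22 nmol.

Buy the new splint and budget for roughly 22 nmol of modified strand, plus an allowance for the pilot and handling.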